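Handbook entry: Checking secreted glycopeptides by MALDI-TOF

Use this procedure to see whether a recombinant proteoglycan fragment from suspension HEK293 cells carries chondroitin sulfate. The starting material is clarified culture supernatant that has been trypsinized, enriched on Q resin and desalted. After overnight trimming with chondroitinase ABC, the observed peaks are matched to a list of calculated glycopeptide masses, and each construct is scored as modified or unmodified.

1. Reserve an aliquot, and incubate the rest with benzonase at 37 °C for two hours in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. This step matters most, because Q resin also collects nucleic acids, which inhibit chondroitinase even during overnight incubation.
2. Heat-inactivate and wash on an ultrafilter that retains the glycopeptides. This clears the nucleotide fragments.
3. Only now add chondroitinase to both portions. The reserved one reveals how much inhibition your supernatant causes.
4. Calculate each neutral mass as peptide + 993.2809 + 379.1115n + 79.9568s Da, for zero to four extra disaccharides (n) and s sulfates. An inhibited digest can leave mostly octasaccharides (n = 1), so a hexasaccharide list could score a modified construct as negative.
5. Compare the portions, pooling adducts and sulfate-loss peaks for each remnant size. A shift toward hexasaccharides after nuclease indicates inhibition. The evidence for this effect is narrow and comes from LC-MS, so check its size here, although the cause precedes any instrument.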